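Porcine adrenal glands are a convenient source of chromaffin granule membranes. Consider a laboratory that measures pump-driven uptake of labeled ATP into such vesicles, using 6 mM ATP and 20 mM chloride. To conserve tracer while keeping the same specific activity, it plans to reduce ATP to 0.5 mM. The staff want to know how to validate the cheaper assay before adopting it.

The customary approach is to dilute the substrate and leave the buffer alone, but this assumes a constant chloride optimum. In bovine vesicles the optimum falls as ATP falls, from roughly 10 to 20 mM chloride at 4 to 8 mM ATP to about 5 mM at 1 mM ATP. An unchanged buffer can thus become inhibitory. Porcine values must be established directly.

At the old, new and two intermediate ATP concentrations, titrate chloride from 0 to 100 mM, spacing points closely below 20 mM. Balance salts with acetate and subtract matched concanamycin blanks. Fit the peaks to optimal chloride = a + b × [ATP], and adopt the optimum for the new assay.

Maintain ATP with creatine phosphate and creatine kinase. Exclude phosphoenolpyruvate, sulfate and phosphate, all of which inhibit uptake.

Poor uptake above the optimum should not be read as a weak pump. Check with oxonol V, expecting the potential to remain largely intact. If it does, reduce chloride before discarding the preparation.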